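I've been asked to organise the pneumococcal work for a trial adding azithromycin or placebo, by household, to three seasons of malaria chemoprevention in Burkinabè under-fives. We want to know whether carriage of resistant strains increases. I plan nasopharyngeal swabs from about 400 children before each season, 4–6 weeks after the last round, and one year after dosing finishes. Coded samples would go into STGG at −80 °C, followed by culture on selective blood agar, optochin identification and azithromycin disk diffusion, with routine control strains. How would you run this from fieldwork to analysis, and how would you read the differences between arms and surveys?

Each survey should draw a fresh random sample, balanced by arm, recording household, age, doses received, vaccination and recent antibiotics. Children should remain eligible for the final survey after ageing out of treatment. Flocked nasopharyngeal swabs should enter STGG immediately, travel cold and be frozen within about eight hours. After thawing and vortexing, they can be cultured on gentamicin blood agar in CO2, with bile solubility resolving doubtful optochin results. Disk diffusion should use Mueller-Hinton sheep blood agar, ATCC 49619 and CLSI conditions and breakpoints, with MICs on a subset.

One concern is that azithromycin can raise the resistant share of isolates simply by clearing susceptible strains. This could matter shortly after dosing, although recolonisation by four to six weeks should limit it. Reporting resistant carriage among all children swabbed, alongside total carriage and resistance among carriers, resolves the ambiguity.

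Resistant strains can also spread into placebo households, narrowing the contrast. Some spread is likely over three years, but erasing the difference would require transmission to outweigh repeated direct selection, which is unlikely soon after treatment. It matters more at the final survey.

The plan is sound. The main analysis should estimate between-arm prevalence differences and ratios at each survey, allowing for household clustering. With 200 children per arm, a rise from 10% to roughly 20% is detectable, while small residual differences will be uncertain. The likeliest pattern is similar baseline resistance, an excess with azithromycin after each season, and partial decline between seasons. An excess before the next season, or a year after dosing ends, indicates persistence. A rise in both arms could reflect spread, background antibiotic use or co-selection by sulfadoxine-pyrimethamine, and cannot be assigned to azithromycin alone. Likewise, convergence indicates recovery only if resistance also falls towards baseline.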